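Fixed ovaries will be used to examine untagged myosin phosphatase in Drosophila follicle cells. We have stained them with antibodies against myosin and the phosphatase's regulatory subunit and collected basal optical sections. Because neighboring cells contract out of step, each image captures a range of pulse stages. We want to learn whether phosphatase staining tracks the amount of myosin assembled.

First, place a small square on each cell's strongest medial myosin signal, with the phosphatase channel hidden. Pulses rearrange basal phosphatase toward this spot while scarcely altering its total, so enrichment and depletion would cancel in a large mask.

Plot the square's phosphatase mean and the entire basal mean against patch myosin intensity. A rising local value with a level cell-wide value suggests redistribution. The best square size is unknown, so check that enrichment fades as squares expand. Still images cannot supply a period or delay.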